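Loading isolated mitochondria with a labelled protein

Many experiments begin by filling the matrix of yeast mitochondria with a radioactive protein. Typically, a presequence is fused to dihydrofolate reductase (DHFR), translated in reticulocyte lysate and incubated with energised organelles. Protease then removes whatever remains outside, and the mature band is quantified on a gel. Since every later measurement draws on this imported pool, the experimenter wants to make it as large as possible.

Let the presequence decide how the precursor is handled. DHFR must unfold to enter, which makes ammonium sulfate precipitation followed by 8 M urea seem universally helpful. Weak presequences, such as that of Atp5, can benefit. Strong ones, such as those of Oxa1 and Su9, can import worse, probably because the treatment removes targeting factors recruited from the lysate. Oxa1's presequence binds the co-chaperone TOMM34, which limits aggregation and assists import. The explanation is less certain for Su9.

Keep precursors with strong presequences in undiluted lysate. Prewarm about 50 µg of mitochondria for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Add lysate last and mix immediately. Begin at 1% by volume, and titrate lysate and mitochondria until the signal plateaus.

The evidence covers few substrates, and length alone does not establish presequence strength. For an unfamiliar fusion, import untreated and denatured portions of one translation under the intended conditions. Choose whichever yields more protected mature protein, allowing for a control without membrane potential.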